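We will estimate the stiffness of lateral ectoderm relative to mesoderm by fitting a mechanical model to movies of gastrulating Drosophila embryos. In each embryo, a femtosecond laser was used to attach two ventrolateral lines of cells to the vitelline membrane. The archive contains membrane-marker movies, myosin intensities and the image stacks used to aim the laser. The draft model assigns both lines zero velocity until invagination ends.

Before fitting, we will establish how long each line deserves that boundary condition. The aiming stacks will show where the focus lay. Exposure at the interface between epithelium and vitelline membrane should hold throughout invagination. Exposure just 2–5 μm below the tissue surface tends to resist initially and then detach. If the model keeps a detached line fixed, it will distort stiffness to explain movement that actually came from release.

We will therefore proceed as follows:

1. Flag lines aimed below the surface or at an unknown depth.
2. Draw kymographs across every line, flagged or not, covering all of invagination. Early frames are insufficient because even free lateral ectoderm barely moves then.
3. Record resumed ventral movement as release, separately for each side.
4. Impose zero velocity only until release, then remove that constraint or end the fit.

The depth guidance rests on practical experience and supplies no holding times, so these must come from the movies. Any replacement embryos will be treated at the interface, with refocusing along its curve.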